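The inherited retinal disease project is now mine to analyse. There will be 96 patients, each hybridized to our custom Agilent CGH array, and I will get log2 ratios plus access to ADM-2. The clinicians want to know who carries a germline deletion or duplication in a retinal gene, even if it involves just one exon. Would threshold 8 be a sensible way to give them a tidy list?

An interval's score rises roughly as its absolute mean log2 ratio times the square root of its probe count, divided by noise. Length can therefore carry a faint artifact over the line while a real exon deletion falls short. Choosing 8 over 6, I should expect to forfeit around half the true calls, mainly those of two to five probes. That estimate rests on one design and patient group and includes unvalidated database matches, but confirmed variants disappear too.

So I'll call at 6 with Fuzzy Zero disabled. I'll retain intervals with two or more probes and an absolute mean above 0.3. At least a third of the probes, or two in a three-probe call, must exceed +0.5 for a gain or fall below −0.8 for a loss. This should preserve about nine tenths of true calls and halve the false ones.

Real deletions can still be rejected, so a trained colleague and I will read every profile, including discarded and uncalled regions. Anything destined for the clinicians gets qPCR first.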